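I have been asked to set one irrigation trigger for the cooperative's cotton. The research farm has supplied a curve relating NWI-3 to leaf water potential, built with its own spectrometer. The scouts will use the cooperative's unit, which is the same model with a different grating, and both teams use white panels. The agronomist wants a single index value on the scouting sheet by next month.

My trigger will transfer only if both units share a scale. Different gratings can offset this index despite white referencing, which would make us water consistently early or late. I will scan the same wet and dry cotton simultaneously with both, matching their setup, and calculate research minus scout. If that difference is steady across the range, I will add its mean to scout readings. Otherwise I will convert them by Deming regression. The trigger goes on the sheet once corrected differences on fresh plots center on zero.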